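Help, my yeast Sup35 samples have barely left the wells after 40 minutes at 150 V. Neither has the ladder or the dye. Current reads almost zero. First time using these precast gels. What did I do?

You most likely left the sealing tape on the bottom of the cassette. Many precast gels have a strip covering the slot where the gel meets the outer buffer, and it breaks the circuit. Switch off, unplug the leads, lift out the cassette and peel it off. Keep the gel upright, refill gently so you don't flush the wells, and restart at 150 V. You should see bubbles from the electrode wires straight away, a current of tens of milliamps or more, and dye moving within five minutes.

If the tape is already off, check that the inner buffer covers the wells. A falling level means a leak, so reseat the cassette with the short plate facing inward and a buffer dam opposite if you're running one gel. Some Bio-Rad gaskets need reversing for other makers' cassettes. The outer buffer must also reach the bottom slot.

With both of those right, press the lid fully down and try another lead or power supply. Then remake the buffer at 1x in case it was mostly water, using MES or MOPS for Bis-Tris gels and Tris-glycine-SDS for Tris-glycine gels.

Your samples are probably usable if the wells are still blue, though the bands may be broader. Finish this run, and reload on a fresh gel if they washed out or you need careful quantification.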